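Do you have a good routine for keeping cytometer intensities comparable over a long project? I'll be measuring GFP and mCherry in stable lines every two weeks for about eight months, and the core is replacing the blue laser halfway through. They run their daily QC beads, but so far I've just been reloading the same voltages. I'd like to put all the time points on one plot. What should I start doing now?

Start running multipeak calibration beads, such as eight-peak rainbow beads, at your own settings every session, because identical voltages won't guarantee identical signals.

- Buy one lot with assigned values for the whole project, and convert each channel to calibrated units, such as MEFL for GFP. FlowCal can do this.
- Freeze plenty of parental and single-color reference cells now, and thaw them on a fixed schedule before each run.
- Keep voltages, filters, culture density and harvesting consistent, leaving headroom for a brighter laser.
- Run beads and reference cells two or three times on each side of the swap. Beads and GFP differ spectrally, so the cells reveal any remaining step to correct.

Plot calibrated medians minus parental autofluorescence, and mark the replacement date.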